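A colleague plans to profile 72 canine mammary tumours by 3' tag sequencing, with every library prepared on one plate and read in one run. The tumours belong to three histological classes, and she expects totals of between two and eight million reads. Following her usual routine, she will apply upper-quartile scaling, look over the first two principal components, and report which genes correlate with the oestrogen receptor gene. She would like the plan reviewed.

The plan needs a gene-level check. In human bulk tumour RNA-seq, many genes' counts are not proportional to library size, even on one plate, so scaling leaves trends that PCA can miss. In cohorts pooled across periods of very different depth, scaled data show false correlations and miss real ones, and RUV-III with pseudo-replicates is the default correction.

She should calculate each scaled gene's Spearman correlation with raw library size, then repeat this many times with library sizes shuffled among samples. A real spread wider than nearly all shuffled spreads shows dependence on depth or something tracking it.

Is that sure to protect her list? She can rely on it as evidence of dependence, but passing does not exclude purity effects. The benefit of correction is also not established for a single canine plate. If dependence appears, RUV-III is worth a try on log counts, with control genes carrying little biology. In each class with at least 12 tumours, she would pair the averages of the three largest and three smallest libraries.

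She should run the shuffles first, and adopt a correction only if dependence falls while class differences survive.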